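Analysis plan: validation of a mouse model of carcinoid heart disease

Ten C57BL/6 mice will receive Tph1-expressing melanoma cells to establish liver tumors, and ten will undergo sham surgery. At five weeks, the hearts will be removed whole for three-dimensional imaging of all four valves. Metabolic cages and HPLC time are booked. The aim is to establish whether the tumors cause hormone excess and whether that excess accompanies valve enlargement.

The primary endpoint will be ln[serotonin (nmol/L) ÷ creatinine (mmol/L)], using unconjugated serotonin in urine from the final 24 hours. We will compare it between groups and plot it against tricuspid and pulmonary valve volumes. Urine collection avoids puncturing the heart.

The clinical marker, urinary 5-HIAA, will be secondary because it can remain near sham levels in mice whose right valves are remodeling. An unchanged value will therefore not count as model failure. Because the evidence is limited and laboratories report mixed results, we will first check both analytes in pilot urine.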